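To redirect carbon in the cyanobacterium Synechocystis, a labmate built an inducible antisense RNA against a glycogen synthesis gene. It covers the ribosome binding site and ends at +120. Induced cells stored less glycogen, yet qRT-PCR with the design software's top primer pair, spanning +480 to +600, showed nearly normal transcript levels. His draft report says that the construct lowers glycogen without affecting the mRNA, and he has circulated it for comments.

A qRT-PCR signal reports only on the stretch of RNA that the primers span. Antisense can deplete the stretch it binds while leaving the remainder almost untouched, so a normal signal at +480 does not show that this message is intact. The evidence for such behavior is thin and inconsistent across labs, and some bacteria may clear the entire transcript. He should test both positions before keeping his conclusion.

**Redesign the main assay.** This matters most. One primer belongs well inside the covered region, near +20, and its partner wholly outside, near +200. The product then depends on RNA running unbroken through most of the binding site. The antisense and plasmid lack the second site and cannot amplify exponentially, as they would with two internal primers.

**Map the extent.** Keep the old pair as the downstream assay, and add one for every later cotranscribed gene. Track the antisense by pairing an insert primer with a primer in the transcribed part of the vector.

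**Prepare fresh samples.** Collect induced and uninduced cells soon after induction and again later, because silencing can weaken. DNase-treated RNA copied with random primers will serve all the assays.

**Calculate by amplicon.** Take ΔCt as target Ct minus reference Ct, and ΔΔCt as induced ΔCt minus uninduced ΔCt. The fraction remaining is 2^(−ΔΔCt). Do not average positions.

**Exclude artifacts.** The boundary pair should give essentially nothing from chromosome-free plasmid and should not respond to inducer in an empty-vector strain. Abundant antisense might also hinder the reactions and exaggerate a drop, so combine equal amounts of induced and uninduced RNA before reverse transcription and confirm that the signal lies halfway between them on a linear scale.

**Revise the claim.** Loss at the boundary alone means a local change in the RNA. Loss of later genes means they could share responsibility for the glycogen phenotype. If antisense is present and every amplicon holds steady, blocked translation remains possible, and he should measure the enzyme or its activity.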